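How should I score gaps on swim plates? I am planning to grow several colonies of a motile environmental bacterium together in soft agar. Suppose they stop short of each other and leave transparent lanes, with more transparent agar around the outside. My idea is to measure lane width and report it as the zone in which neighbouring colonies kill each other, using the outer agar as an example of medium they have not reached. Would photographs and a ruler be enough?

You also need viable counts, because both regions could be populated. With four colonies of Bradyrhizobium diazoefficiens USDA 110 in 0.35% agar, the clear centre holds about 10⁸ CFU/ml of living cells whose growth and motility are suppressed. The lanes hold more, and agar 4 mm beyond the outer edge holds about 10⁷ CFU/ml. If your organism behaves similarly, a ruler would measure a lane full of live bacteria.

1. Sample the outer agar about 16, 8, 4 and 2 mm from the colonies, working toward them, and then sample each gap. Change tips every time. Several distances are needed because one cannot show how far cells extend.
2. Include an uninoculated plate as a blank. Add a known number of cells to a separate agar sample to find out how many you recover.
3. Try drop plating to start with. Transfer 100 µl of each sample into 900 µl of sterile water. Give it 30 seconds on the vortex, 10 minutes on a shaker and a final 30 seconds on the vortex.
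4. Make tenfold dilutions and plate three 20 µl drops of each. A starting range is 10⁻² to 10⁻⁶ for clear agar, or as far as 10⁻⁸ for turbid agar. These totals include the initial tenfold step.
5. Incubate until you can count colonies, which takes five days for USDA 110. Multiply 0.02 ml by the total dilution, and divide the mean colonies per drop by that product to obtain CFU/ml.
6. Where counts clearly exceed the blank, examine fluorescently tagged cells in undisturbed agar to separate residents from cells carried in during sampling.

Accept the outer agar as empty, down to your detection limit, only where it matches the blank and the spike is recovered well. Report the lanes as visible gaps with their measured counts, and make no claim of killing until you have done live/dead staining and transferred lane agar to fresh medium to test for outgrowth.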